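Compare something with nothing, and its most interesting property gets the credit for everything it does. Consider measuring a tagged protein inside delivery particles, using a reaction that gives light. Buffer is dark, but particles with no tag glow a little, perhaps because their proteins stimulate the detector enzyme. Subtract only buffer, and you can report cargo that isn't there.

Or consider beetle larvae that cannot digest plant cell walls. Feeding them the missing enzyme improves survival, but an unrelated protein gives part of that benefit, probably by nourishing them. The mechanisms differ, yet each experiment needs a control that keeps the material and removes one feature.

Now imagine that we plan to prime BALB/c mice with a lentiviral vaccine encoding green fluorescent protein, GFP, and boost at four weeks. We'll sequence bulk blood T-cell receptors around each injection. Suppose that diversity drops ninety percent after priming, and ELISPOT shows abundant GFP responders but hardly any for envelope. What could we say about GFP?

Once again we've set a whole package against its absence, inviting its general effects to look specific. GFP is our tag, our catalytic site. The rest of the injection is our untagged particle, and its proteins and impurities may expand clones of their own. We could badly exaggerate what GFP did.

But the analogy can't give you the size. That particle glow is faint, whereas empty vector, on the little evidence available, can match the vaccine's entire tenfold drop, even with ELISPOT heavily favouring the antigen. So you need both a control and additional measures. Sequence empty-vector mice before and after each injection, matching production, dose, route and schedule. Equalise depth, and compare changes between groups. Then look for a greater share of clones above one percent, and V or J segment preferences that recur only in vaccinated mice.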